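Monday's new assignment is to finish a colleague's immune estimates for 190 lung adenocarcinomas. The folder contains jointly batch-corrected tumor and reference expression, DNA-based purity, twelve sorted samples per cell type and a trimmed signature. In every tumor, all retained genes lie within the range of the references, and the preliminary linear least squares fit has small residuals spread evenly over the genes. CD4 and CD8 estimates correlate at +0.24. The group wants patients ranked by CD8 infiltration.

No retained gene is extreme in these tumors, and none dominates the residuals. That is what I needed to know about a fit using squared error. Trouble arises when a gene is modest in the references but huge in tumors, dragging shared T cell signal toward one subset and away from the other. A CD4–CD8 correlation of -0.3 or lower would have sent me to strip out each tumor's leading gene and refit. Here the cause is missing and the correlation is positive. Extra pruning would only cost me markers, so I will finish the ordinary way.

First, I will document that the signature genes fall with purity, at r ≤ -0.2 and P ≤ 0.05, since they should reflect the infiltrate.

Second, I will build the final median profiles from the corrected data. Twelve samples per type meets the minimum of ten. If any profiles correlate at 0.9 or more, I will keep just one of them, because the fit cannot separate them reliably.

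Third, I will confirm that the existing trim covered the top 1% of signature genes in each reference, whose high variance would unsettle the coefficients.

Fourth, for each tumor I will minimize Σ_g (Y_g − Σ_c f_c X_gc)² subject to f_c ≥ 0. Y holds the tumor values, X holds the profiles, and f gives the abundance of each cell type c over genes g. I will save the final subset correlation with the output.

Finally, I will sort patients by their CD8 coefficient. If stained sections exist, I will compare them with the ranking, as a methylation leukocyte fraction would check only overall infiltration. My handover will explain that the scores compare tumors within this cancer type. They cannot be compared between cell types or cancers, or divided to give a CD4:CD8 cell ratio.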